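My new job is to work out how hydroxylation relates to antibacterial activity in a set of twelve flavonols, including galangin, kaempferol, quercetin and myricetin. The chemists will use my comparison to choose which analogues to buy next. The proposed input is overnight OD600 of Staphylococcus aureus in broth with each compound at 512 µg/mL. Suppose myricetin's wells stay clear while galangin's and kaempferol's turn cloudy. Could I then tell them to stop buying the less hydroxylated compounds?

I couldn't, because that advice depends on the cloudy wells meaning "inactive." Galangin, kaempferol and quercetin each have a narrow inhibitory range against a reference S. aureus strain in broth. At two to four times the minimum inhibitory concentration (MIC), the turbidity is back. Myricetin kills that strain at four times its MIC without regrowth. A comparison at one high dose could therefore sort my compounds by whether they reverse, and I would mistake that for potency.

I need an MIC for each. Published values won't substitute, since labs differ even over the same compound, so I'll check all twelve on our strain.

I'll start from 10.24 mg/mL stocks and dilute twofold in DMSO down to 0.16 mg/mL. Each well gets 10 µL, made up to 200 µL with about 5 × 10^5 CFU/mL in Mueller-Hinton broth. That covers 8–512 µg/mL at a constant 5% DMSO, and I'll do it in triplicate. I mustn't trim the top to suit galangin and kaempferol, as quercetin can take around 300 µg/mL.

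The plates also need untreated growth controls, DMSO controls and cell-free blanks for every compound and dose. Without those blanks, differences in color and solubility could pass for differences in growth.

After 20–24 h at 37 °C, I'll read OD600 across all wells and subtract the blanks. Wherever more compound gives less inhibition, I'll confirm it with replicated, blank-corrected hourly curves over 24 h. Those can also show temporary inhibition that has gone by the next day.

My table will have one column for the lowest concentration preventing growth and another for higher concentrations allowing it. Compounds with growth everywhere get "MIC > 512 µg/mL" with the range stated. I'll ask the chemists to hold the order until that table is ready, then compare hydroxylation against the MICs, counting compounds with a narrow window among the actives.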